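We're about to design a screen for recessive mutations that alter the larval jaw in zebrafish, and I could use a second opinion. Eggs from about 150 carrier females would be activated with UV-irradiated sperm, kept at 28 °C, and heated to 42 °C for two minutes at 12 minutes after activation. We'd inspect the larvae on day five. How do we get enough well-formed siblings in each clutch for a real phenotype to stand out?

Revisit the 12-minute start before using any carriers. Sensitivity to the shock shifts quickly, and embryos cope best at 18 minutes. Of your diploids that appear normal at one day, expect swim bladders in around 60% with that timing and around 40% with yours.

Pilot this with wild-type females. Find when pronuclear fusion ends in your room by staining unheated embryos fixed every two minutes, since the peak falls near that stage. Then deal several synchronized clutches into equal groups for shocks at 12, 16, 18, 20, 22 and 24 minutes. Record starting egg numbers, keep the bath conditions constant, and confirm diploidy with chromosome spreads. Score each group as diploid larvae with swim bladders divided by starting eggs.

Is the change certain to give you more larvae? No. The improvement is real among selected embryos, but it could be cancelled if fewer get as far as selection.

Run the screen at 18 minutes, or a time beside it, if that gives the best return on eggs. If only the selected fraction improves, screen at 12.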